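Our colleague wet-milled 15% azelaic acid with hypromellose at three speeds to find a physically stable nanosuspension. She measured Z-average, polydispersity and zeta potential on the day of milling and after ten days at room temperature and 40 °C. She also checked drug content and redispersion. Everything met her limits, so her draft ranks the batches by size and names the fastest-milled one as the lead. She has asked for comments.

The ranking is premature because nobody has looked for crystals. Finer azelaic acid particles are more soluble and can feed needles, especially at 40 °C, so her lead may be the worst batch. Light scattering can miss sparse needles, assay counts them as drug, and charge and redispersion concern aggregation and caking.

She should examine undiluted, redispersed material, both fresh and stored, at 200× and 500×, keeping the slides wet. Needles longer than 2 µm disqualify a batch whatever its Z-average. If every batch fails, she should try gentler milling and more hypromellose.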